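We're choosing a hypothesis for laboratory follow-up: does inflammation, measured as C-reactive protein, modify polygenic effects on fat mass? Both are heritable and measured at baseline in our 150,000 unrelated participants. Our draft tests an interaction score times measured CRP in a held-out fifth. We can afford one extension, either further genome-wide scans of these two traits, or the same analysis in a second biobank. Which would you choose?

What matters is that your supposed modifier may be partly a product of your outcome. That makes the test circular, and circularity reproduces wherever the same biology holds.

Fat tissue promotes inflammation, and could well scale genetic effects on CRP. If so, your scan will select those variants, and multiplying their score by measured CRP will put fat mass among its own predictors. The estimate will be too high, with or without robust errors. A second biobank could agree perfectly, and your laboratory would pursue the wrong hypothesis.

Take the further scans, and use them to replace measured CRP in the product with its polygenic score. An additive CRP scan in discovery supplies the weights. Provided that the score predicts CRP in the held-out fifth, test its product with the interaction score, leaving measured CRP, both fat-mass scores and covariates in the model. Then test the opposite direction, which needs a variant-by-fat-mass scan of CRP and an additive scan of fat mass. Correct for both tests, and treat any signal found only with measured CRP as unresolved, since the substitution costs power.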